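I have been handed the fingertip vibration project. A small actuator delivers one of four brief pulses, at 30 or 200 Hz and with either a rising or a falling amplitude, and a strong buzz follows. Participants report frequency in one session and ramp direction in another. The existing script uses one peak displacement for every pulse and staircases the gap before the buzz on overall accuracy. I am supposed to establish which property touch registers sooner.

I need to think about what someone does on feeling only the buzz. Equal displacement does not mean equal detectability, and the 30 Hz pulses may vanish more often. Answering "slow" would then pay off for frequency, while no default answer would help with direction. The staircase would conceal this.

How much could it matter? With detection probabilities a for slow pulses and b for fast ones, guessing "slow" on a share c of unfelt trials adds (c − 0.5)(b − a)/2. Supposing 0.3, 0.7 and 1, that is ten percentage points.

So my first job is a felt/not-felt pilot, half of it buzz alone, with all pulses shuffled across gaps from chance to ceiling. I will take z(hit rate) minus z(false-alarm rate) per person, pulse and gap, and bootstrap it. I will tune each pulse's amplitude and retest until the mid-range values agree, then freeze those amplitudes for both sessions.

I am borrowing an untested proposal from vision, so detection trials stay in the main experiment to show whether the match holds.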